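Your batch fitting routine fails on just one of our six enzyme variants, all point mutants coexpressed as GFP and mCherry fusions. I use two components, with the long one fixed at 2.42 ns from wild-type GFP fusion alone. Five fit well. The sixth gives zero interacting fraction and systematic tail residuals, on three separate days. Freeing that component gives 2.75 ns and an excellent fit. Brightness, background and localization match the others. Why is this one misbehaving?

The sixth variant most likely has a different unquenched donor lifetime, so the fixed 2.42 ns is wrong for it. FRET can only shorten a lifetime. When the real tail decays at 2.75 ns, adding a short component makes the fit worse, so the routine drives the interacting fraction to zero and leaves the residuals you see. That zero tells you nothing about binding.

To confirm it, measure that variant's GFP fusion without mCherry, alongside the wild-type donor in the same session. If it reads about 2.75 ns, fix its long component to that measured value and rerun it separately. Thoroughly bleaching mCherry in an existing sample is a quicker, rougher check. If the donor alone needs two components, include both in the reference model so that its own fast decay isn't counted as FRET.

I'd also sequence the whole insert, including GFP, since a clone built in another backbone could carry a different GFP variant with similar brightness. If so, reclone it to match the others. The sequence may well be right, though, because even a point mutation far from a flexibly linked tag can come with a shift this large. The reason is uncertain, but the mutation may have changed how GFP packs against the enzyme, perhaps relieving quenching present in the wild-type fusion. Free GFP reading near 2.75 ns on your system would support that, and a longer flexible linker might reduce the difference. Record the variant's emission spectrum too, since a shift would mean revisiting any crosstalk and detection corrections and the Förster radius.

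If the donor-only variant instead reads 2.42 ns, the slow signal is arriving with the cotransfection. Image its mCherry construct alone in the donor channel, and check that plasmid prep for a mix-up or contamination.

Avoid freeing the long component across the whole batch, because it trades off against the interacting fraction and makes comparisons noisier. Measure a donor-only reference for each of the six in every session instead, using around ten cells apiece. Smaller shifts could be biasing the other five despite their good fits and normal localization, particularly a shorter donor lifetime, which would pass as extra binding.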